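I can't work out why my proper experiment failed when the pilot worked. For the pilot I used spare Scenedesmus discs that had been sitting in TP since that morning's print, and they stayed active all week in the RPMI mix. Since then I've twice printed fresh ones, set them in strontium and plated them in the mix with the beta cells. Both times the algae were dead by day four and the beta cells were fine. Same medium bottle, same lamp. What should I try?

Your pilot discs went into TP before meeting the RPMI mix, and that's probably what saved them. Scenedesmus moved straight from strontium into the mix can look normal at first, then die over several days.

Next time, drain the strontium and immediately submerge the discs in TP for a full five minutes before plating. A quick rinse helps little. Why the soak works is unclear, so don't assume plain buffer will do. If the beta cells are printed too, they should tolerate it, or you can make them separately and combine afterwards.

To confirm the cause, run three discs each of the following alongside your current method:

- Soak and transfer straight to the mix. This will probably be enough, though the algae may take four to seven days to reach full activity.
- Soak, rest in fresh TP under the lamp for as long as the pilot discs had or overnight, then transfer. If only rested discs survive, keep the recovery step.
- Soak, rest and transfer without beta cells. If only these survive, suspect direct contact or spent or acidified medium. Keep the two slightly apart, and halve the cell number or feed daily.

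Keep a few discs in TP throughout, too. If those die, check the stock culture and make fresh ink and strontium solution.

Should an overnight rest only partly help, allow two or three days, followed by a day in half TP, half mix before adding beta cells. Record the time from crosslinking to transfer so you can repeat whatever works.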